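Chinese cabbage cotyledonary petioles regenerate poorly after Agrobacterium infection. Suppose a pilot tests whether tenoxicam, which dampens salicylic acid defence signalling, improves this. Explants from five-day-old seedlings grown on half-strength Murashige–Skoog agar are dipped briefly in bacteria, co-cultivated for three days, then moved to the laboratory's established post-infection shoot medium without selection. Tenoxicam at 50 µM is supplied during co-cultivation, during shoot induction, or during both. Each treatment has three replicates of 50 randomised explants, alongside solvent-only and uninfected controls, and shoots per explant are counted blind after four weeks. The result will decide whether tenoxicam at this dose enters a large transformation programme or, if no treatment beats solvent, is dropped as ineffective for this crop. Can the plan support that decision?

I need both outcomes to be trustworthy, since a win starts a large programme and a failure ends work on the compound.

Without selection I would be counting mostly untransformed shoots, but the stated problem is regeneration after infection, so that is the right endpoint. The uninfected controls show how much regeneration there is to rescue. Solvent controls, randomisation and blind counting deal with vehicle effects and bias. Three replicates of 50 could miss a small gain, but should reveal one large enough to matter.

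Could tenoxicam help simply by harming the bacteria? That would matter for transgenic yield, but the programme's first selected batches would expose it. Could prolonged exposure inhibit shoots and hide an early benefit? The co-cultivation-only arm covers that.

The three schedules seem to cover the timing, but I should check them against when defence begins. The seedlings grow without drug, are cut, and meet Agrobacterium in the dip. Only then does any explant receive tenoxicam. Wound responses and bacterial recognition begin within minutes, and downstream signalling builds over hours. Meanwhile, the drug must move from the medium into the tissue and act on the pathway. The cut petiole should take it up fairly readily, but those same cells meet the bacteria first, and they are the ones that must regenerate.

So every arm tests suppression of a response that has already been triggered. That might be enough, because salicylic acid signalling continues through co-cultivation. But if early signalling commits cells to browning or death, or if the seedling's existing defence state sets the strength of its response, all three arms could fail for the same reason. I don't know that pretreatment would work, but nothing here excludes it, and it is a natural way to use an inhibitor. It is also cheap to test, since the seedlings already spend five days on agar.

As written, the plan could support adoption, but not dropping tenoxicam as ineffective for the crop. I would run it with one added arm, raising seedlings on 50 µM tenoxicam and continuing exposure through co-cultivation, against a matched solvent control. If that also fails, I would shelve the compound, recording it as ineffective at this dose under these schedules.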